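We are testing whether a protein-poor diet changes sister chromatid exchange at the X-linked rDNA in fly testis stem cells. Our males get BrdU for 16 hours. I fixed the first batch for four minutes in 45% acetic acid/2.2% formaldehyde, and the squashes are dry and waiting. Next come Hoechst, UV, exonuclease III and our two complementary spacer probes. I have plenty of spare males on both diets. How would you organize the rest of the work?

Use the spare males to remake the slides. Your assay needs DNA to become single-stranded only through loss of the BrdU strand, and four minutes in 45% acetic acid can already defeat that. The likely cause is acid breakage that admits exonuclease III to either strand. The resulting stray signal could create or mask apparent exchanges on both diets.

1. **Replace the fixative with 13% acetic acid/4% formaldehyde.** This matters most. Add 250 µL of 16% formaldehyde and 130 µL of glacial acetic acid to 620 µL of water.
2. Label as before, swell the testes for 5–10 minutes in 0.5% sodium citrate, fix for 4–5 minutes and squash. Continue with your planned treatments, denaturing only the probes.
3. Process males from each diet without BrdU in parallel. Expect virtually no signal. If you see some, suspect fixation first and titrate the acid downward, keeping the chromosomes scorable.
4. Confirm that your probes occupy opposite sisters on labeled, unexchanged chromosomes, then compare diets.

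This advice comes from hands-on experience, and the error has not been quantified, so I cannot offer a correction factor for your first batch.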